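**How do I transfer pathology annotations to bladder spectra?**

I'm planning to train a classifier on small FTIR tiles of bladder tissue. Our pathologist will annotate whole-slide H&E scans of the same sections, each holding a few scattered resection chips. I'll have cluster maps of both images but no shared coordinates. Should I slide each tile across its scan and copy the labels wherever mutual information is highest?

Label background in both images and maximize restricted mutual information instead. Plain mutual information (MI) tends to peak on expanses of glass, even if glass is its own cluster. Score placements as MI + m·log(0.75) + b·log(1 + 0.25m/b), where m is the proportion of pixels pairing tissue with background and b the proportion pairing background with background. Skip the last term if b is zero. This gently penalizes mismatches while letting tissue clusters pair freely. Although not demonstrably superior in isolation, it works on bladder with clustering and coarse-to-fine search. Copy your annotations from the winning placement.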